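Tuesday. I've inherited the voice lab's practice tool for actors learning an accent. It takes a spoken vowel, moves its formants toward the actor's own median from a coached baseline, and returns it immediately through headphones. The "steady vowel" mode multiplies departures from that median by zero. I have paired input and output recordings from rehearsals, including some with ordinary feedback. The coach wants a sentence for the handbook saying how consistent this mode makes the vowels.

I should measure the output audio and describe this mode as a partial reduction unless the recordings show otherwise. Multiplying by zero is exact, but estimating and refiltering a live voice is not. Those errors can rival an actor's small natural deviations, leaving perhaps half the original distance. That estimate has a narrow basis and may not fit our tool.

I'll run both channels through a separate offline tracker and average the same 40–60% stretch of each vowel. With offline baseline medians for each actor and vowel in that window, each formant becomes c = 1200 × log2(F / median). A token's distance is sqrt(c1² + c2²). Dividing each actor's mean output distance by their mean input distance gives the fraction remaining, which belongs in the handbook.

The ordinary-feedback recordings should give about 1. I'll also look for mistracking and steady offsets, since either could inflate my answer. Showing that the tool exaggerates deviations accurately would settle nothing, because large outputs hide small errors. Whether actors can hear the remainder needs a listening test.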